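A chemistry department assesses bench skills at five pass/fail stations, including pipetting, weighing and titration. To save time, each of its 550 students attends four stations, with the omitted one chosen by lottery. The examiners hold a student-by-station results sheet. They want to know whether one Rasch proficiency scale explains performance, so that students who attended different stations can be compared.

Start with how a result arises. A student of ability θ passes station j, of difficulty δⱼ, with probability pⱼ = 1/(1 + exp(δⱼ − θ)). The outcome xⱼ is 1 or 0, with mean pⱼ and variance pⱼ(1 − pⱼ). Given ability, outcomes are independent.

Suppose we award the omitted station whenever its estimated probability exceeds one half. Students at 0.6 now always pass, and those at 0.4 always fail. The curve has become a step, and the added mark is a fixed function of the other four.

Refitting can shift difficulties and stretch the ability distribution, but it cannot make one logistic curve describe both real marks and stepped ones. The Q1 test compares observed with expected passes within score groups and detects the mismatch. It can therefore reject a true model much or most of the time, despite the lottery.

Now sum over the unknown outcome instead. Its two possibilities contribute pⱼ + (1 − pⱼ) = 1, so it drops out. Each student's likelihood is

L = ∫ ∏ pⱼ^xⱼ (1 − pⱼ)^(1 − xⱼ) g(θ) dθ,

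where the product covers attended stations and g is a normal ability density with mean zero and unknown variance. Maximise the sum of log L over students, then test fit. Rejection should be much nearer nominal, though it may remain somewhat high.

If a full sheet is required, imitate the generating process. Estimate each θ, calculate pⱼ, draw u uniformly between 0 and 1, and record a pass when u < pⱼ. Everyone qualifies, having attempted more than half the stations. Retain the original difficulties, since filling can distort their spread.

Finally, this argument does not fix the error rates, and evidence across designs is limited. Simulate many classes from the fitted model, apply the lottery, and repeat the analysis. Compare rejection, reliability, ability variance and difficulty spread with the undeleted versions before blaming any station.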